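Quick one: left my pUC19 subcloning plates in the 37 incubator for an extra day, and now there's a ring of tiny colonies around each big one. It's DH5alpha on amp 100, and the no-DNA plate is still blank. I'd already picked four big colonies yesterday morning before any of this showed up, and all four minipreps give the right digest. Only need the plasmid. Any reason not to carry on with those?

No, carry on with them. You picked before the tiny colonies appeared, your no-DNA control is blank, and all four digests are right.

Those rings are satellites, which are normal on ampicillin plates left warm too long. A pUC19 transformant makes plenty of beta-lactamase, which destroys the drug around it and lets surviving untransformed cells grow. They have no bearing on DNA you've already prepared.

Choose one miniprep and keep a second at -20 °C as a backup. If the insert came from PCR, sequence it as usual, since a digest won't show point mutations. You can discard the plates and retransform about 1 ng whenever you need more plasmid. Next time, move the plates to the fridge after about 16 hours, or use carbenicillin at 100 µg/mL to reduce satellites if they might sit longer.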